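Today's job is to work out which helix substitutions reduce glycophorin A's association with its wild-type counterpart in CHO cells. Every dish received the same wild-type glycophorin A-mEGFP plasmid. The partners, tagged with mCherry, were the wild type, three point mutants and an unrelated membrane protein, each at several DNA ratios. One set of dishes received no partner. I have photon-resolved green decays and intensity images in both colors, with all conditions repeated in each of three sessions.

Can one donor-only reference serve all these dishes? It would be unsafe if the mutations were in the donor-tagged protein, because even a remote substitution can come with a different unquenched lifetime. Here they are all on the mCherry partner. The donor is the same molecule throughout, so the dishes without a partner are already its proper reference. I can use the ordinary shared baseline.

First, I will select plasma membrane pixels consistently and fit the decays, accounting for the instrument response. From each fit I will take the amplitude-weighted lifetime, Σaᵢτᵢ/Σaᵢ.

Second, I will average the donor-only cells from each session to get that day's τD. Every cell with a partner then gets E = 1 − τDA/τD, where τDA is its own green lifetime.

Third, I will estimate actual membrane expression from the intensity images, since DNA ratios do not guarantee protein ratios. I will plot E against acceptor level and compare partners where their expression overlaps, staying at low surface density. Otherwise, a poorly expressed mutant could pass for a poor binder.

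Fourth, I will put the unrelated membrane protein on the same plot. It shows how much quenching crowding produces, and only FRET above that curve supports specific association.

Fifth, I will check whether each difference from the wild-type partner holds across the three sessions and exceeds their scatter. A consistently lower curve means less transfer, which fits weaker association, although that mutant may still form dimers. Nobody is asking about assembly size, so per-cell lifetimes are enough.

Finally, I will suggest co-immunoprecipitation as an independent check on any mutant that stands out. The imaging set is complete for this question, and I can start fitting this afternoon.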